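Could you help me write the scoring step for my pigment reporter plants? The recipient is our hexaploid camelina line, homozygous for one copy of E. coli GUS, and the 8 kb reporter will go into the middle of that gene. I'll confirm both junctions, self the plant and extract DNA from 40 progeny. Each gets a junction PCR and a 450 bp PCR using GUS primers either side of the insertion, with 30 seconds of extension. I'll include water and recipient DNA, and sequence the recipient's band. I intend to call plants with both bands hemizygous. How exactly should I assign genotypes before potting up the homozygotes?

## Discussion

This assay assumes that the short product can come only from an uninterrupted copy of the target locus. In hexaploid camelina, that often fails for native genes, because primers also amplify the homeologs and make true homozygotes look hemizygous. Here, however, the target is a bacterial gene present at one locus. The other subgenomes carry no counterpart, and sequencing the recipient's band will confirm its identity. Camelina also has disomic inheritance, so the locus should segregate as it would in a diploid.

The interrupted allele would give a product of about 8.45 kb, which should not amplify appreciably in 30 seconds and could not be mistaken for 450 bp anyway. Poor DNA could remove the short band, but a positive junction reaction on the same extract shows that it is amplifiable, while recipient DNA checks the GUS reaction mix. Confirming both junctions in the parent establishes that the reporter sits at the intended site.

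The proposed scoring is therefore very likely to work as planned. Accept a run when water gives no bands and recipient DNA gives only the 450 bp band. Score plants with the junction band alone as homozygous for the reporter, those with both bands as hemizygous, and those with the 450 bp band alone as lacking the targeted insertion. Plants with neither band remain unscored until repeated. From a hemizygous parent, 40 progeny should give roughly 10 homozygotes, 20 hemizygotes and 10 without the insertion, with ordinary sampling variation. Pot up the plants showing only the junction band.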